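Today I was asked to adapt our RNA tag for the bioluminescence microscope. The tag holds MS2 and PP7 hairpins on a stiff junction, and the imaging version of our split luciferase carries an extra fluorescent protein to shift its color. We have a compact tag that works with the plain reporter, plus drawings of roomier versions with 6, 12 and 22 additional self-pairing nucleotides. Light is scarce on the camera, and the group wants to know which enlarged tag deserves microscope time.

I will recommend the 22-nucleotide extension, screened alongside its near neighbors, because it should restore the direction in which the hairpins face.

First I need to fold each whole tag and count the new base pairs relative to the compact one. The inserts supply both strands, so I expect 3, 6 and 11 pairs. At roughly 33 degrees and 0.28 nm per pair, the rotations are 99, 198 and 363 degrees, and the extensions are 0.8, 1.7 and 3.1 nm.

Then I rank by angle, with distance second. The 12 is close to a half turn and could be invisible. The 6 is partly turned away. The 22 comes full circle and should give light, though less than a well-aligned compact tag. Had I assigned 33 degrees to every nucleotide, the 12 would have scored 396 degrees and looked like a good choice.

These angles are approximate, and the explanation rests on luminescence and modeling in a single scaffold family. I will therefore make a series from 0 to 24 added nucleotides. A dip and a recovery would support rotation, since distance alone would give a continuous fall. I must use the imaging reporter for this, because a bulkier fusion can move the optimum by a couple of nucleotides.

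I will also try both hairpin orders before touching stems or linkers. Order can decide whether there is any signal, while longer glycine-serine linkers are unlikely to rescue a bad angle.

For the screen I will use low-affinity SmBiT and divide each reading by that of reporter without RNA. Single hairpins and a binding-defective mutant should be dark, and a flexible tag will be my benchmark. I will titrate the RNA and compare equal amounts, since a surplus puts the halves on separate molecules. Any dark design gets a folding check before I blame its angle.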